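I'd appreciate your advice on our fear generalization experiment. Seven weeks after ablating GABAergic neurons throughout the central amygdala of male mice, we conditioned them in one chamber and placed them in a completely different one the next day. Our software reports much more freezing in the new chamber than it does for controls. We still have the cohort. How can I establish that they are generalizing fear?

First establish whether that stillness is freezing. This ablation can produce epilepsy in one to two months, and a new chamber may provoke seizures, although evidence for that trigger is thin. Motion software cannot distinguish fear from ictal or postictal immobility.

Implant both groups, obtain home-cage baselines, and record synchronized video-EEG throughout transfer and testing in another unfamiliar chamber. Check every scored bout for spikes or large discharges followed by flattening. Report seizure incidence, and compare freezing with and without the intervals from onset to EEG recovery. Chronic epilepsy could still explain any remaining excess.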